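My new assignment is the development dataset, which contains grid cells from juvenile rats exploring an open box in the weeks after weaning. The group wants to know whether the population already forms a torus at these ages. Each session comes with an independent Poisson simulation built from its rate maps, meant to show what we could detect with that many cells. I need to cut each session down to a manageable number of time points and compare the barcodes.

I could easily mistake my own sampling for immaturity. Even an established recorded torus largely disappears in random time points, while a Poisson torus improves. Choosing the busiest moments favors the recording instead, probably because they coincide with shared oscillation peaks.

So every session and its simulation will get two equally sized movement subsets, say the top 15,000 vectors by mean activity and 15,000 drawn blindly. I will treat an oscillating control the same way, multiplying its rates by a single rectified cosine sum scaled to unit mean. Its frequencies must come from each session's spike spectra, since rhythms change with age.

Everything then goes through six principal components, density reduction to 1,200 points, and homology through H2, with shuffles for comparison and about 20 repeats of the simulations and draws.

I cannot assume that the reversal holds in juveniles, because the evidence is slim. I will check whether the ranking flips and whether the control tracks the animals. Each age gets reported under both rules, and none gets labeled as lacking a torus from random samples alone.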